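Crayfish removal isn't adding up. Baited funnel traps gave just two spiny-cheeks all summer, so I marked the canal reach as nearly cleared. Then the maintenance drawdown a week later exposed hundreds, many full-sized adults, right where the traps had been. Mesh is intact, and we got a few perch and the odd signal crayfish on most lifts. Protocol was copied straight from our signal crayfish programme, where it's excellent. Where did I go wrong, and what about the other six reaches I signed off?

Most likely your traps are poor at catching spiny-cheeks, and the mistake was reading a low catch as a low population with a method only proven on signals. Hundreds of adults won't have arrived in a week. Treat the other six reaches as unverified, and tell whoever relies on those sign-offs now.

My first suspect is that they weren't going in. Spiny-cheeks can respond weakly to baited traps, and the signals and perch inside may have put them off further. Unbaited refuge traps, such as bundles of pipes closed at one end, get around both problems. Next is that they went in and left, since even adults are smaller than signals and may slip through intact mesh or back out of the funnel. That calls for finer mesh, narrower entrances and shorter soaks. Bait is the least likely cause, but it's easy to compare yours with fresh fish or cat food.

To tell these apart, put ten spiny-cheeks in a trap overnight in a secure tank and count how many remain. If they stay, entry is the problem. Then, in the reach you know is full of them, compare standard traps, modified traps and refuges, about ten of each. Lift the baited traps at dawn and the refuges weekly, with a net underneath. If no design catches well, fall back on night torching and hand netting in the margins.

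Resurvey the six reaches with whichever method works, while the water is warm, and add species-specific eDNA if you can. Use the drawdown reach as your positive control, bearing in mind that DNA can drift between reaches. I'd only sign off after repeated blanks from two methods, and in a connected canal suppression is a more realistic goal than clearance.

Ask for the maintenance schedule too, because drawdowns are your best chance both to count and to remove them. Check that your permit covers any new gear, and disinfect between reaches, as both species carry crayfish plague.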